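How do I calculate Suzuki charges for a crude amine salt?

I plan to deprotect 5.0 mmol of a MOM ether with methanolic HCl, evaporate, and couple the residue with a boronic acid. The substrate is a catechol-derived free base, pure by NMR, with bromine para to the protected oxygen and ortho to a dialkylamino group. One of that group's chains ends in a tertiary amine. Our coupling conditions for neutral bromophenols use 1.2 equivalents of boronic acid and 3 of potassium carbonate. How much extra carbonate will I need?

Bromine on a ring this electron-rich can come off in acid, and the acid's counterion affects what goes back on. That matters more to your coupling than the carbonate does. HCl can leave you with debrominated arene, which cannot couple, and aryl chloride, which usually couples much less readily. Extra base will repair neither.

The proposed explanation is that halide removes bromine from the protonated ring. Chloride creates a chlorinating mixture, but bromide gives Br₂, which can rebuild your aryl bromide. Make the hydrobromide instead. This has not been established across many substrates, so rehearse it on a small sample before using these amounts.

1. Dissolve the 5.0 mmol of free base in 50 mL of dry methanol and chill it to −60 °C in a fume hood. Do not introduce chloride salts or electron-rich scavengers, the latter of which could make bromine loss permanent.
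2. Slowly add 1.5 mL of acetyl bromide. This generates about 4 equivalents of HBr and gives off heat.
3. Hold it cold for half an hour, then stir at room temperature for around 12 hours and verify conversion.
4. Remove the volatiles under vacuum, with no aqueous workup.
5. Examine the crude by LC-MS. Counting down from the product's ⁷⁹Br ion, debromination gives a signal 78 units lower with no halogen pattern, and chlorination gives a 3:1 pair 44 units lower. Aromatic NMR splitting will not distinguish the chloride.
6. Measure ionic bromide to establish n, the number of HBr units per molecule. Do not assume it is one, since your aniline nitrogen may also be protonated.
7. Divide the salt's mass in milligrams by its formula weight, which is the neutral phenol's molecular weight plus 80.91 × n, to obtain millimoles.

For each millimole, use 1.2 mmol of boronic acid and (3 + n) mmol of potassium carbonate. That allows one extra carbonate for each HBr.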